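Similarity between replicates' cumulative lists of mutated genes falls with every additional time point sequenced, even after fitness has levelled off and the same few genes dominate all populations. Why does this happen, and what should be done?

The likeliest cause is the cumulative list itself. The shared targets are found early, while each new sample adds rare, short-lived mutations that are mostly unique to one population. These keep arising after fitness plateaus and never leave the list, so the union grows while the intersection barely changes. Five shared genes plus five private ones per population give a Jaccard similarity of 0.33. With twenty private ones each, it is 0.11.

False calls accumulate in the same way, particularly near the detection limit. Less often, a mutator lineage floods one or two populations with passengers.

1. Rebuild the lists from mutations detected at two or more time points in the same population. Filter before grouping by gene, so separate transients don't mimic persistence. Report both versions, basing claims about lasting change on the persistent lists.
2. Recalculate similarity at each time point separately, using Bray-Curtis on mutation frequencies summed by gene. If it holds steady or rises, accumulation explains the decline.
3. Inspect variants seen only once. Low read support, strand bias or location in repeats suggests error, so filter on those and require about five supporting reads.
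4. Plot mutation counts per population. If one accelerates, check its DNA repair genes and report results with and without it.

For cumulative lists, use the same sampling schedule and depth throughout. Check that cutoffs of 10%, 20% and 50% tell the same story, though transients can briefly exceed them. Requiring persistence can lose real adaptation that arose late or between sparse samples, so try restoring high-frequency mutations first seen in the final sample. Also report how many replicates carry mutations in each dominant gene. Existing data should be enough for all of this.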